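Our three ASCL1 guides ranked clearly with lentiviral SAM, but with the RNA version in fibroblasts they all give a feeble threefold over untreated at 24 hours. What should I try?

My best bet is that delivery or guide stability is limiting, since three guides of different strength now hit the same ceiling. First confirm that the synthetic guides have both MS2 loops and protected ends, typically three 2'-O-methyl phosphorothioate residues at each end. Unprotected guides can decay before dCas9 is made, and standard scaffolds leave you with VP64 alone.

Then run one plate with your best lentiviral guide, a non-targeting MS2 guide and GFP mRNA. Threefold over untreated could just be a transfection effect, noise on a nearly silent gene, or guide-independent activation by excess MS2-p65-HSF1. Try 250, 500 and 1,000 ng total RNA per well of a 24-well plate, with dCas9-VP64, MS2-p65-HSF1 and guide at 0.8:0.00625:1 by mass, and harvest at 24, 48 and 72 hours.

If fewer than about 70% of cells express GFP, change delivery, for example to MessengerMAX. If GFP is good but Cas9 staining is weak, check the long mRNA's integrity. If IFIT1 rises, switch to N1-methylpseudouridine mRNA with dsRNA removed, because fibroblasts readily shut down translation when they sense foreign RNA.

Fibroblasts may need a different ratio, so once delivery works, titrate MS2-p65-HSF1 with the other RNAs fixed. Take the lowest dose that nearly maximizes the gap between targeting and non-targeting guides, with the latter near untreated levels.

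If those all look fine, ASCL1 may simply need longer exposure, as it had with lentivirus. Redose at 24 to 48 hours and pool the guides. As a fallback, transfect guides into fibroblasts stably expressing both SAM proteins.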